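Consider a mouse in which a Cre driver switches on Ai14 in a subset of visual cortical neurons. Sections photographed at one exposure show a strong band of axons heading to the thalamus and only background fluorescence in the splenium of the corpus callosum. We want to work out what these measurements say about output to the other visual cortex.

Concluding "no output" would confuse undetectable with absent. Suppose each axon contributes brightness b, n axons overlap, and detection requires nb > T. A visible bundle establishes only b > T/n, whereas a solitary axon needs b > T. We must therefore raise b, using a strongly expressing Cre-dependent virus. Local reporter-labeled fibers also mask arrivals, so we use another color and inject one hemisphere. Large injections improve the chance of labeling crossing cells. Finally, axons missed at the midline may branch visibly at their destination, so we search both splenium and opposite cortex.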